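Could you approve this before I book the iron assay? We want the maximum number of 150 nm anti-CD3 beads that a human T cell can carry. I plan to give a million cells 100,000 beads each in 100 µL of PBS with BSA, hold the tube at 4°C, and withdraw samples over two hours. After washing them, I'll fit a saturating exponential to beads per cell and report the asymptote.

Internalisation is the usual objection, but at 4°C endocytosis is essentially stopped.

My concern is that your whole curve comes from one portion of a reagent whose particles need not be alike. Binding can stop because the sites are full or because the particles able to bind have gone. When those are a small fraction, they can run out while the total hardly changes, and the curve flattens just as neatly.

Here the single portion is your bead suspension. Beads may differ in the number and orientation of their antibodies, so the cells may strip out the best and leave the rest. That explanation is unconfirmed, but the shortfall does occur with T cells, and you could publish about half the true capacity with an excellent fit.

So the plan needs changing, because a first plateau does not establish capacity, even with about 95% of the beads still free. Keep your dose and volume, and incubate for 30 minutes at 4°C, mixing gently every 10 minutes. Pellet at 300 × g for 10 minutes, discard the supernatant, resuspend and add fresh beads. Take parallel samples through one to five rounds, with antigen-negative cells alongside to track nonspecific binding, and wash each twice before the assay. Three rounds will probably do, but report the load at which another round adds nothing.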